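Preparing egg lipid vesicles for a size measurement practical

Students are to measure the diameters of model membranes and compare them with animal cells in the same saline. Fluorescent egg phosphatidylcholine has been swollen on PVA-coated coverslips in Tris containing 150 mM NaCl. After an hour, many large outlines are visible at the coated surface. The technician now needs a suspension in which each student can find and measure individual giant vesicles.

Most people would tap the chamber, then try a sonic bath if the result looked lumpy. Tapping suits low-salt preparations, where vesicles are already separate spheres. At this salt concentration, expect crowded domes joined to the film, which break away as bunches of touching rings. Even brief sonication reduces their size and leaves internal tubules and attached debris.

The remedy is to start again with little lipid and collect by gentle flow. Steps 2 and 5 matter most.

1. Spin coat plasma-cleaned coverslips with 5% PVA (molecular weight near 145,000), and dry them for half an hour at 50°C.
2. Apply an even, sparse layer of labeled lipid so that neighbors grow apart. Multiply the area in cm² by 1.3 and divide by the stock concentration in mg/ml to get the volume in µl. A 5 cm² patch needs 6.5 µl at 1 mg/ml.
3. Keep the coverslips under vacuum for a minimum of two hours. Swell each in 1 ml of buffer for about an hour, starting with room temperature.
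4. Examine the film plane and a plane a few micrometers above it to distinguish packed domes from separate spheres.
5. Position a pipette tip just clear of the surface and gently cycle 200 µl of buffer. Protect the chamber from taps and bumps.
6. Pretreat the observation chamber with 3 mg/ml beta-casein for five minutes to stop vesicles rupturing, then transfer them through a cut tip.

Assess the transferred sample, aiming for unblemished single vesicles around 10–100 µm across. Persistent clusters call for less lipid and fewer knocks. Small vesicles or tubules call for softer handling.

These settings derive from DOPC images, without measured yields, and egg lipid is a mixture that may respond differently. Ahead of the class, harvest parallel chambers by tapping and by pipetting, and tally the single, clustered and defective vesicles from each.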